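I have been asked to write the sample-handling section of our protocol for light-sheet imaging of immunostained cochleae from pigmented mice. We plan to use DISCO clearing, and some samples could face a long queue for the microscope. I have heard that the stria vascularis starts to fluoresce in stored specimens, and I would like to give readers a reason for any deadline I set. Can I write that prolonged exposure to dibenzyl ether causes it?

I can call it the likely cause, but I should stop short of a bare "causes". What happens needs no softening. Given more than one to two weeks in dibenzyl ether, almost all such cochleae develop nonspecific strial fluorescence, mostly far-red and near-infrared, which can be brighter than the staining itself.

These samples also pass through the earlier DISCO steps, which might set the tissue up for the change. As for what actually emits the light, it could be autofluorescence associated with fading pigment, or antibody dye gathering in the stria.

The deadline is justified by the effect alone. For longer queues I can recommend ethyl cinnamate from the outset, since it labels more reliably and gives better signal-to-background, though the tissue is a little less clear.

I will write: "Image DISCO-cleared cochleae within one week. Longer storage risks nonspecific strial fluorescence, most likely through extended contact with dibenzyl ether. If a delay is expected, clear in ethyl cinnamate, where signal and background can stay stable for up to several weeks."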